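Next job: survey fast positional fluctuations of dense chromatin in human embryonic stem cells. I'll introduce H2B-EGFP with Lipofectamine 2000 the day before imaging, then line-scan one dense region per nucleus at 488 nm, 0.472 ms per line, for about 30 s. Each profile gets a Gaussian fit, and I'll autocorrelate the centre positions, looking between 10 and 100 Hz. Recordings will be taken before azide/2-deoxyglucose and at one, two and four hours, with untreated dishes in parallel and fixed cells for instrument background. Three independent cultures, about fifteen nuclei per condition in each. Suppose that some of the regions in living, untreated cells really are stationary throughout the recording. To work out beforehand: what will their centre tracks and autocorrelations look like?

Even a motionless region gives you a different sample of photons on every line, so its fitted centre will scatter. As a rough estimate, a profile with a 200 nm standard deviation and 100 to 400 detected photons gives 10 to 20 nm of jitter, or more with background. Those errors are essentially independent between lines.

Could histone exchange add apparent movement? It would need to redistribute a sizeable share of the fluorescence from one side of the region to the other within 10 to 100 ms. Incorporated H2B mostly stays for tens of minutes to hours, so very little exchanges even over 30 s. Transient expression may leave a free pool, but those molecules cross the focus independently in roughly milliseconds, adding mainly background and at most a slight correlation at the first few lags. Neither process supplies a rhythm.

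Scanner ripple, mains pickup or vibration could fall within your band, but these would also appear at the same frequencies in your fixed cells, so you have that covered.

Expect stationary regions to give a flat, noisy band of about 64,000 positions around a constant mean. Their mean-subtracted autocorrelations should spike at zero lag and drop almost immediately to about zero, with no repeating peaks at 10 to 100 ms beyond any instrument signal. They should resemble fixed cells of similar brightness. Bleaching may gradually widen the band, but neither it nor histone exchange should make these regions appear to oscillate.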